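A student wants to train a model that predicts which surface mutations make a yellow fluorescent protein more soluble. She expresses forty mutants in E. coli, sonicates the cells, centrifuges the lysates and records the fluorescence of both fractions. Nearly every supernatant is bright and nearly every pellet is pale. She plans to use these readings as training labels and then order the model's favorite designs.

Question 1: Are her labels ready for training?

No. Aggregated protein can fluoresce, and sonication can carry it into the supernatant, so the model might favor aggregators.

Question 2: How should she obtain better labels?

She should rock unsonicated cells in B-PER detergent (4 mL/g, 15 minutes, room temperature), then spin above 20,000 × g for 10 minutes. Each label is supernatant fluorescence divided by supernatant plus pellet fluorescence, using equal volumes and subtracting background.

Question 3: Is the bias certain?

No. Reports vary, so she should first lyse several mutants and mEGFP both ways.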